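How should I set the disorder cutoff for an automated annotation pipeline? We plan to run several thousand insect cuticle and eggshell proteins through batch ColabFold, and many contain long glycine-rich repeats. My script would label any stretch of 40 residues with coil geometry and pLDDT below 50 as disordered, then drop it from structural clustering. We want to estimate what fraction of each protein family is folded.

An AlphaFold2 prediction depends on the alignment behind it, so coil can appear where the search supplied almost nothing. No pLDDT cutoff separates that case from real disorder.

This is known for a silkworm fibroin fragment containing the N-terminal and first repeat domains. ColabFold's MMseqs2 search barely covers the repeats, while Jackhmmer finds hundreds of times more sequences and yields a consistent, low-confidence fold. That is a reason to check your proteins.

Have the script count non-gap sequences at each position and flag poorly covered repeats. Take a representative fragment below 1,000 residues, with its repeats unmasked, and search it with Jackhmmer against UniRef90, small BFD and MGnify. Merge the hits and filter at 50% coverage and 20% identity as workable starting values. Predict from both alignments with identical settings, then compare depth and pLDDT per residue.

If coverage improves, rerun the other flagged regions. Record emerging folds as alignment-dependent candidates, since hits may share only composition. Coil that survives deep coverage may be real disorder. Keep MMseqs2 for well-covered regions, and count repeats that stay uncovered as unresolved.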